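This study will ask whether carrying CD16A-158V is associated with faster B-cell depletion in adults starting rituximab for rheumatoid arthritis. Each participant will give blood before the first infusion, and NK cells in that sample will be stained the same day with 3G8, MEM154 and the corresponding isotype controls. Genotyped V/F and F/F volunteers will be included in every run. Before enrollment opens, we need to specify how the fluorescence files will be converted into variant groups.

**Rationale.** Participants will be grouped by conventional interpretation of MEM154 staining. We considered whether low signal could conceal V. This happens in NK-92 transfectants, where V-expressing cells may be plainly positive with 3G8 and still weak with MEM154. Low receptor density is the likely explanation, although it has not been directly tested, and such lines require sequence-based assignment. Our measurements are made on fresh primary NK cells, which express CD16A abundantly and are the same material as our references. The concern therefore does not alter this plan.

**Procedure.**

1. We will select viable, single lymphocytes that are CD3-negative and CD56-dim, using the same gates for the separate 3G8 and MEM154 tubes.
2. Each result will be expressed as geometric mean fluorescence with the antibody divided by geometric mean fluorescence with its isotype control.
3. A run will be accepted when both references are bright with 3G8 and the V/F reference is clearly above the F/F reference with MEM154.
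4. Each participant must show 3G8 staining broadly comparable to the references. We will allow for its somewhat stronger binding to V. An unusually dim sample will be redrawn or genotyped.
5. Participants with MEM154 staining like that of the F/F reference will be classed as F/F by phenotype. Those at or above the V/F reference range will be classed as V carriers. Intermediate results will be resolved by genotyping. Boundaries will be set from our own reference runs before outcomes are examined.
6. We will compare the change in B-cell count between the two groups, adjusting for the baseline count, and report the difference with its confidence interval.

**Reporting.** Assignments will be described as antibody-defined phenotypes. We will not divide carriers into V/V and V/F by brightness. Weak MEM154 staining in an acceptable sample will not require confirmatory sequencing.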